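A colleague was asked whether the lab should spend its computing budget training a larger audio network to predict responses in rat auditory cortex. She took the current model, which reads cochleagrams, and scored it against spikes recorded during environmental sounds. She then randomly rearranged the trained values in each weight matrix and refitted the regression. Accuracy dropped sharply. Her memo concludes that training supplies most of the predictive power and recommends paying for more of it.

The memo does not yet justify the expense, because it treats the rearranged model as if it were merely untrained. Default starting weights are usually small and let most of the stimulus through. Larger, trained weights in random positions can lose it, possibly through saturation. Some of the drop may therefore be damage done by the control.

She should construct the model anew under several seeds, with default initialization, unchanged fixed preprocessing, and no saved weights or normalization statistics. She should also predict the spikes straight from the input cochleagram, with matching regression and lags. If the new models' early layers fall well below that fit, she needs to check for saturated or inactive units.

The figure relevant to the budget is the trained score minus the new models' average, shown with a baseline chosen on validation data from cochleagram and log-mel features. The rest of her original drop comes from the choice of control. Its size is not well established across architectures, so she must measure it here. If untrained copies approach the trained model, her argument for the spending largely disappears.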